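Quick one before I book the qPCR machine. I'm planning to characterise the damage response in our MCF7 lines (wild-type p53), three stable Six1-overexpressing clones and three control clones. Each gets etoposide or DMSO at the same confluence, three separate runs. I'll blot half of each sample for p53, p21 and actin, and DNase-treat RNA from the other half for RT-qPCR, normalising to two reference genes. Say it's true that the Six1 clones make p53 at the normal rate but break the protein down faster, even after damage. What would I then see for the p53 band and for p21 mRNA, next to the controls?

Etoposide normally raises p53 by slowing its MDM2-driven turnover, so the protein accumulates and switches on p21 transcription. Its level reflects the balance of synthesis and breakdown. With synthesis unchanged and breakdown still faster after damage, the Six1 clones will level off lower. As a rough guide, twice the degradation rate gives half the plateau.

The clones may carry more Six1 than tumours do, but that bears on how far you generalise the finding. You've stipulated faster breakdown in these cells, and the prediction is the same whatever dose of Six1 causes it. Since p21 induction in MCF7 depends largely on p53, it should follow the protein, though not necessarily in proportion.

So after etoposide, expect a weaker p53 band and less p21 mRNA in the Six1 clones than in the controls, with a weaker p21 band and unchanged actin. Both will probably still rise above their own DMSO values. The DMSO samples should differ in the same direction, although faint basal p53 may make that harder to see.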